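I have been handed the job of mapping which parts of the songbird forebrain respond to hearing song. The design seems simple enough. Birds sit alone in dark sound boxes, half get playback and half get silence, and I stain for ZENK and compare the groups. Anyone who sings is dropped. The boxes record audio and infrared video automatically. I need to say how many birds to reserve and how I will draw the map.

ZENK builds up in circuits that were recently active, whatever activated them. Song can set birds hopping even in darkness, and hopping induces ZENK around the song nuclei. If I simply subtract silence from playback, I could label movement areas as auditory.

So the video has to decide who counts, and that changes my order. I will pilot the stimulus, find the fraction p that stays awake, silent and still, and reserve n/p birds to keep n. Losing half or more is plausible, though that figure has little evidence behind it.

Someone blind to treatment should count hops, steps and wing movements during the session and the hour before. Before seeing any sections, I will set a cutoff from resting controls and apply it to both groups. I must report exclusions, since calm birds may be less responsive.

My auditory map will be wherever still listeners exceed still controls. Movers get their own map. If a supposedly still bird shows induction in anterior striatum or cerebellar lobule VI, I will rewatch its recording.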